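Dear colleague,

Injecting calcium dye beneath a kidney's capsule is meant to make its cells report their activity. The collecting ducts, however, barely label. Blocking the pumps that expel dye doesn't help, probably because little gets there, and delivery through a fine pipette is needed.

Likewise, a good antibiotic may fail against bacteria in tubing implanted under a mouse's skin, probably because tissue seals the ends. The recommended answer is to split the tubing beforehand. Each remedy gives the agent a physical way in, which brings me to your question.

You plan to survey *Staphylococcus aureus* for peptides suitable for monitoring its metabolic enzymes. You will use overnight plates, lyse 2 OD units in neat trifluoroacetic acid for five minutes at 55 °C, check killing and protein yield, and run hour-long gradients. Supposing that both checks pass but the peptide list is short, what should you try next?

You too would be treating an enclosed target from outside, where poor entry looks like scarcity. The wall may shelter proteins as the tubing shelters bacteria, and you might abandon perfectly measurable enzymes. Although that explanation is tentative, this acid treatment does give roughly a third of bead-beating's peptides in *S. aureus*, while passing both your checks. Only identifications in this species can validate the lysis.

Resist turning up the heat on the acid, since more than two minutes at 85 °C hydrolyses proteins substantially. Adding beads to it is untested. Instead, heat the cells in 500 µL of 2% SDS for ten minutes at 95 °C, beat with 0.1 mm silica three times for 45 seconds at 6.5 m/s, and clean up on SP3 beads. Compare both methods in triplicate from one culture, with equal peptide loads and match-between-runs off. If lysis was the limitation, the beaten samples should give a much longer list.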